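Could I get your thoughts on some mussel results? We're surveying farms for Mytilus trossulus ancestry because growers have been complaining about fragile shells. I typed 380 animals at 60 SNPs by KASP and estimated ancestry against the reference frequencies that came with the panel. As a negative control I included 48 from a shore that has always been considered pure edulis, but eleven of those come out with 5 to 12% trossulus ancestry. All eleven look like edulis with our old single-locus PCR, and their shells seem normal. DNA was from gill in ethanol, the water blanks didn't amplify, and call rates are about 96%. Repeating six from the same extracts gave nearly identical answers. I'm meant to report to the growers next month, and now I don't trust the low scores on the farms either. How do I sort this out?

My best bet is that the panel's reference frequencies don't fit your local edulis, so ordinary local alleles get counted as trossulus. Real low-level introgression comes next, followed by systematic miscalls. Your checks can't separate these: repeats reproduce systematic errors, shells say little, and a mussel with 10% trossulus ancestry will look pure at one diagnostic locus about 80% of the time.

The quickest test is to tabulate which loci carry the trossulus alleles in all 48 controls, concentrating on the most diagnostic SNPs. If the same few keep appearing, suspect the references or those assays, and open their cluster plots. Clean clusters suggest local polymorphism, which needs a better baseline. Smeared clusters or heterozygotes crowding a homozygote group need rescoring or dropping. Also check whether ancestry rises with missing data, and re-extract or exclude animals below about 90% call rate.

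If the eleven instead have clean heterozygous calls at different diagnostic loci, the ancestry is probably real. A shore's reputation for purity may rest only on the old marker.

Then rerun in STRUCTURE with individual reference genotypes if you can get them, requesting ancestry intervals. Include galloprovincialis, since its alleles can be misassigned when it is left out. Simulate about 1,000 pure edulis from the best regional baseline, with your level of missing data, and use the 99th percentile as a detection threshold. Don't build that baseline by simply discarding the eleven, which would be circular. If it remains unclear, type about 30 mussels from each of two shores far from known trossulus, alongside known trossulus DNA.

You can still report next month. Give each farm's proportion of mostly trossulus animals, clear hybrids, and animals with little or no trossulus ancestry, provisionally putting scores below about 15% in that last group. Show whether farm rankings hold at cutoffs of 10% and 20%. Fragility is mainly associated with substantial trossulus ancestry, so the uncertain low scores are unlikely to change your advice.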